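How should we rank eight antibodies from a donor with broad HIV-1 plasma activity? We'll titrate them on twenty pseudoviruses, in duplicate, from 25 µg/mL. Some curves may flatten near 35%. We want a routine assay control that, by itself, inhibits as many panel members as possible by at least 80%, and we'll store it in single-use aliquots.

A fixed cutoff can hide a class of real positives, much as strict sequence matching can erase an abundant cell clone whose reads all fail together. With antibodies, scoring low plateaus as resistance can conceal a specificity shared with the donor's plasma.

That error matters only when the rejected cases belong in your answer. Your control must deliver 80% inhibition alone, and a curve ending at 35% fails that need whatever epitope is recognised.

Use ordinary IC80 coverage. Count the viruses that each antibody reproducibly inhibits by at least 80% within your concentration range, choose the broadest, and break ties by potency.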